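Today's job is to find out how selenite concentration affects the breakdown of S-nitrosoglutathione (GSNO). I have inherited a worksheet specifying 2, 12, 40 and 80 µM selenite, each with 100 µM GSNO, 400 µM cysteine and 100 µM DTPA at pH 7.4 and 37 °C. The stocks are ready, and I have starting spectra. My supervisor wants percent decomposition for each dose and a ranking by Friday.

Ordinarily I would compare A334 − A500 before and after a fixed incubation, but that could reverse this ranking. At the three higher doses, GSNO may disappear within minutes, and secondary products can then push the signal up to a steady level despite the subtraction. My fastest reaction could look only half finished.

Each cuvette therefore gets a GSNO-only scan, followed by selenite, cysteine and full spectra twice a minute for 30 minutes. With A defined as A334 − A500, I will report 100 × (A_start − A_min)/A_start and the time of the minimum. Wherever absorbance rebounds, I will label the percentage as a lower bound and inspect the spectra for loss of the 334 nm band.

All four doses might approach completion, so the ranking should rest on speed. I will fit only the descent to A(t) = c + a·exp(−bt) and compare half-times, ln(2)/b.

Leaving out selenite will show background loss. Leaving out GSNO will reveal product absorbance, although I won't subtract that blank, since GSNO may change how the products form.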